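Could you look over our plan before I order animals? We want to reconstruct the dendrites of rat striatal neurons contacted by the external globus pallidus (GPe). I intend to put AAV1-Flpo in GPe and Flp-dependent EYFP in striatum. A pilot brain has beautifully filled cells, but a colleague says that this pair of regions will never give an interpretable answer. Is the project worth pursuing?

Yes. Your colleague probably expects retrograde AAV1 transport along the huge striatopallidal projection to swamp your labeling. Projection size can badly overestimate that problem, and this design appears to label mostly recipients. Experience differs between labs, so verify the direction yourself.

1. Inject AAV1-Flpo at 7 × 10^12 vg/mL, add the reporter a week later, and wait more than two weeks.
2. Give comparison rats 5% FluoroGold at the same GPe site at least four days before perfusion.
3. Label GPe axons separately, confirming that their boutons contain VGAT rather than VGluT1 or VGluT2.
4. Outline striosomes with mu-opioid receptor staining. Count labeling in each and in an equal adjacent matrix area, staying within the reporter's spread.
5. Calculate matrix/(matrix + striosome) by animal.

Expect FluoroGold to split evenly and boutons to favor matrix roughly fivefold. A strong matrix bias among EYFP cells therefore supports transsynaptic spread, provided a constitutive reporter with the same capsid labels striosomes well. If retrograde AAV1 samples cells as FluoroGold does, contamination is at most roughly (1 − EYFP fraction)/(1 − FluoroGold fraction). Call your reconstructed neurons putative recipients.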